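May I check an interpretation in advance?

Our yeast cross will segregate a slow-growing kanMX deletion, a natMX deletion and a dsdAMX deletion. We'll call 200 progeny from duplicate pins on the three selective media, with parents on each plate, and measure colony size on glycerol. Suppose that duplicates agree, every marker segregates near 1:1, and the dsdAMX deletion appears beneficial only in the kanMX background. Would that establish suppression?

Notice that you would use growth both to assign the groups and to measure the outcome. If a classifier's mistakes depend on the trait under study, it can manufacture an association, and repeating the classification simply repeats them.

Imagine that the sickest kanMX strains sometimes fail on D-serine despite carrying dsdAMX. They would be filed as noncarriers, leaving the healthier ones as carriers, and you would report suppression where there was none. That is only one possibility, since the cause and direction of D-serine miscalls are unknown.

What is known, from limited evidence, is that dsdAMX plate calls can be wrong considerably more often than antibiotic calls. Your checks wouldn't exclude this. Duplicates share systematic errors, parents lack the recombinant backgrounds, and anything from 43% to 57% carriers passes as 1:1 among 200 progeny.

To support suppression, establish that locus independently in every segregant. Do colony PCR on the phenotyping stocks with three primers, one flanking, one in the cassette and one in the native gene, sized to separate the alleles. Tabulate plate against PCR calls, looking especially for disagreements concentrated in the kanMX class. Retest those strains from single colonies, leave unresolved ones missing, and see whether the interaction survives with the final genotypes.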